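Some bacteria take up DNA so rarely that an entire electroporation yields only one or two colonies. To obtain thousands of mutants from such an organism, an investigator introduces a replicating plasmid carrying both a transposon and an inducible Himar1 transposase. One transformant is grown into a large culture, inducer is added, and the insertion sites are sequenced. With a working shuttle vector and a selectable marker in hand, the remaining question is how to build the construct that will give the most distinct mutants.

Choose the most active transposase that the host can stably carry throughout library production. Activity alone is a poor guide because inducible promoters leak. Early excision can destroy the donor plasmid, and early insertion can disrupt essential genes. Losing a fraction p of cells per generation leaves a relative yield of (1 − p)^g after g generations. Inducing more cells can compensate for a weaker enzyme, provided the strain survives.

1. **Match the enzyme to the host.** If brief expansion on a temperature-sensitive plasmid suffices, try hyperactive C9 (Q131R plus E137K) first. In Chlamydia, or wherever C9 transformants fail or decline, start with E137K alone, retaining glutamine 131. In E. coli, these enzymes have roughly 50 and 20 times wild-type activity, respectively.

2. **Limit background expression in those difficult hosts.** Combine an inducible promoter with a translational riboswitch. Elsewhere, the extra control may cost effort and insertions.

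3. **Test stability.** Passage transformants under selection beside an empty-vector strain for at least the full production period. If they decline while transposon-only and transposase-only controls thrive, reduce translation or use the weaker Q131R-only or wild-type enzyme.

4. **Test the inducers singly and together.** A riboswitch may simply dampen translation without responding usefully to its ligand.

5. **Expand, induce and sequence.** Include uninduced samples, and count unique transposon-chromosome junctions, since retained plasmid can supply nearly all the reads. Compare independent transformants to distinguish hotspots from clones that arose before induction.

6. **Pool independent inductions.** Continue until the number of unique sites levels off at adequate sequencing depth.

E137K survives passage and produces insertions in Chlamydia, although saturation has not been established. Premature transposition is only the inferred cause of C9 failure, and why hosts differ is unknown, so step 3 is needed for every new organism.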